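Small tumours from a highly viable batch of B16F10 melanoma cells are easily blamed on poor injections. The fault may lie days earlier, because cultures allowed to crowd turn black and establish tumours less well, probably through maturing into a slower-growing state. Being alive and correctly counted doesn't make cells with different upbringings equivalent.

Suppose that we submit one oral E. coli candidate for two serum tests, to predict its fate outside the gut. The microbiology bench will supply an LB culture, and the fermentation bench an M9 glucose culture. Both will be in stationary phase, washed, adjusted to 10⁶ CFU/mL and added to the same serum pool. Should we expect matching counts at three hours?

Do not count on it. Equal CFU is our version of the viability check, and the two flasks, like sparse and crowded dishes, may yield cells in different states. Dismissing high survival as a handling error could cost us a real warning.

A probiotic killed after LB can multiply in serum after M9 glucose. The mechanism is unknown, and not every strain reverses. Sparse mouse evidence favours M9 as the closer match to gut cells, so handle the pair as follows.

1. Assay both promptly, with no recovery in rich broth.
2. Divide final by starting CFU, without capping the ratio. Values above one mean replication.
3. Repeat on separate days, and judge safety on the higher value.
4. If the media disagree, test washed, uncultured bacteria from the feces of singly colonized mice.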